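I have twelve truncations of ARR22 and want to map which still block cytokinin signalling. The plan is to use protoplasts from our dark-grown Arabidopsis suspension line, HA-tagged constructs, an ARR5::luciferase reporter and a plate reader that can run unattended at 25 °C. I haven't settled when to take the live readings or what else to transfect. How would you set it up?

You'll be sorting constructs by whether a response disappears, with an indicator that is also produced at rest. In that kind of test, anything that buries the response makes working and broken blockers look alike, and time spent building up indicator can do just that.

If you leave these cells until morning, basal luminescence climbs and little induction shows, most likely because earlier luciferase covers it. Every truncation could give a nearly flat trace, tempting you to credit dead fragments with activity. Even on the first day, the reporter by itself barely rises above noise.

So begin six hours after transfection, and drive the response with the B-type regulator ARR2. For each 200,000 protoplasts, mix 3 µg reporter, 1 µg ARR2 plasmid and 1–2 µg truncation, keeping total DNA constant across four to six replicates. Split each into two wells with 200 µM luciferin, record for an hour, then give 1 µM zeatin or mock and record for ten more. Compare the between-well difference in area against two references: no ARR22, which should rise strongly, and full-length ARR22, which should block the rise.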